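A physiologist would naturally assume that equal doses of pentobarbital are interchangeable for euthanising rats. Yet one brand can leave excised arteries almost unresponsive to flow while another preserves the response, possibly owing to additives. Whenever a material's description omits something influential, work with one source can be perfectly consistent and still mislead.

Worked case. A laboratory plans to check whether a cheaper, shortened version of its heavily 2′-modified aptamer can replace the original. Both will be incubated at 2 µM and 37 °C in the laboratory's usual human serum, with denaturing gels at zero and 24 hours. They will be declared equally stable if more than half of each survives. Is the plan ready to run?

The usual serum, like the usual brand, sets the conditions for every group. Just as one drug product could silence all the arteries, a serum with little nuclease activity could spare both aptamers and hide a severalfold difference. A very active serum could erase both bands.

The plan needs revision. Such half-lives can vary more than tenfold among human sera, so survival at 24 hours cannot establish equivalence. Run both versions in at least three separate sera that have not been heat-inactivated, beside a clinically validated aptamer with matching PEG status. Add samples at 5, 15 and 30 minutes and 1, 2, 4 and 8 hours. Compare half-lives relative to the benchmark within each serum, and if nothing decays, find a more reactive serum.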